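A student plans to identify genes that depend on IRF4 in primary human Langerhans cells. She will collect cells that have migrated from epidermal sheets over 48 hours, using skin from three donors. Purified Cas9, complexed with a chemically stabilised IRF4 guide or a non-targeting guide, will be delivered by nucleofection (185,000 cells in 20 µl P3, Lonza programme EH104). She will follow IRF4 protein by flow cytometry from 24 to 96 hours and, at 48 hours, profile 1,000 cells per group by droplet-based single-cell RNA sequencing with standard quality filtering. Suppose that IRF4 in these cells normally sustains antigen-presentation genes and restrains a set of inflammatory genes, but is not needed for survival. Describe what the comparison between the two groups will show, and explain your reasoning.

If I imagine this comparison misleading her, my first suspect is nucleofection, which can kill a fair share of primary cells. But both groups receive the same pulse, Cas9 and guide chemistry, and IRF4 is not needed for survival. Quality filtering removes most dying cells. To manufacture the result, death would have to be strongly guide-specific, and cutting one locus in largely non-dividing cells is unlikely to do that. Shared stress should mainly cost yield and raise the inflammatory baseline in both groups.

What could escape notice even with good viability and convincing IRF4 loss by flow? These emigrants have already matured, so transcripts made before editing could outlast the protein. To erase the difference, IRF4 would have to persist until almost 48 hours, or nearly all its target messages would have to be very stable. Cas9 protein acts within hours, her time course would expose slow depletion, and many messages turn over in hours. I expect this lag, together with some unedited cells, to shrink the differences, especially for abundant, stable HLA transcripts, without abolishing them.

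I therefore expect the IRF4-guide group to show reduced IRF4 protein, lower expression of antigen-presentation genes and higher expression of the restrained inflammatory genes, with similar viability to controls. The shifts will probably be moderate, with overlapping populations, and clearest across gene sets compared within each donor. IRF4 messenger RNA itself may change little, since an indel need not destroy the transcript. The differences can reasonably be attributed to IRF4 loss, whether direct or indirect.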